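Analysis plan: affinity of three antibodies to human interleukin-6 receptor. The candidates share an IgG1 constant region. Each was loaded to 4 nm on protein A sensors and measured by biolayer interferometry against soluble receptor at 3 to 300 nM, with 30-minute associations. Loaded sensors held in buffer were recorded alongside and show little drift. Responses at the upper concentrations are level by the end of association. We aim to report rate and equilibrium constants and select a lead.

We will test each candidate for antigen-induced release from protein A before accepting any plateau or constant. Buffer subtraction presumes that occupied and unoccupied antibodies detach at one rate. Where complexes detach faster, their loss can cancel continuing binding, giving an early, low plateau and probably an inflated observed rate. A quiet reference does not exclude this, and dividing by its remaining fraction does not repair it. Prevalence is unknown, and antibodies with identical constant regions can differ.

1. For each candidate, we will place equally loaded sensors in 300 nM receptor, an unrelated protein and buffer. An unrelated antibody will also be exposed to 300 nM receptor.

2. Recording will continue well past the plateau, for up to two hours.

3. We will examine unsubtracted traces. A decline steeper than the reference, confined to the matching pair, will count as release. Crossing below the reference is strong evidence but is not required.

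4. Affected candidates will be coupled covalently to amine-reactive sensors and remeasured, and those constants will be reported. Shorter, more dilute associations would lessen the distortion but might not reach equilibrium.

5. Unaffected candidates will receive ordinary subtraction and global fitting, with KD = koff/kon. Because our associations are long, we will confirm that covalent coupling reproduces their curve shapes and constants before choosing the lead.

6. If affected capture data must be modeled, we will approximate the subtracted association as

S(t) = α[Rm − L(1 − exp(−kloss·t)) + D(t)], with α = 1 − exp(−(kon·C + koff)t).

Here t is time, C is receptor concentration, kon and koff are the binding rate constants, Rm is the amplitude without loss, L is the loading signal, kloss is the release rate of the complex, and D is the decline of the reference. We will fix koff at its covalent value. Since this fit is sensitive to starting values, it will serve only for comparisons.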